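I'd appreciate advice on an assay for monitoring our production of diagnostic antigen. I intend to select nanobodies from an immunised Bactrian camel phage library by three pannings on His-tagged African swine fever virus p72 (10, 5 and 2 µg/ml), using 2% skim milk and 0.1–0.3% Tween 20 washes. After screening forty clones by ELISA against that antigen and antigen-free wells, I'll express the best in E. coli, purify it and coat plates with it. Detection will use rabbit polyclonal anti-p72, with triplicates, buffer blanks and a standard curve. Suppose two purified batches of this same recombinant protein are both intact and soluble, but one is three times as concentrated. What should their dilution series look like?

In a sandwich ELISA, signal depends on how much antigen the nanobody captures, so two preparations of the same intact, soluble protein should give the same signal at the same concentration.

Your panning and screening could yield a nanobody against the His tag, since antigen-free wells wouldn't exclude one. To alter this comparison, though, the batches would need to differ in their tags or contain competing tagged proteins. Both are purified preparations of the same intact construct, so capture through the tag would track concentration just as capture through p72 would, and the rabbit antibody supplies p72 recognition.

Expect two parallel sigmoid curves against log dilution, with the same background and, if both reach saturation, the same plateau. The stronger batch will need three times the dilution to give the same absorbance, a shift of 0.48 log units or about 1.6 twofold steps. For example, its 1:3,000 wells should match the other's 1:1,000 wells. Within the standard curve's working range, dilution-corrected concentrations should differ by about threefold.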